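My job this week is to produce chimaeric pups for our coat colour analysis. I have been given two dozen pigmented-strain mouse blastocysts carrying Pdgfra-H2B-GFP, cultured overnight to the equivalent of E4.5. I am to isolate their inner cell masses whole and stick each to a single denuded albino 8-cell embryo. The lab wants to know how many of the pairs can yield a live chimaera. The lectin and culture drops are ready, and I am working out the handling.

What matters most is which side makes contact. At this age, primitive endoderm covers one face of the inner cell mass. If it points outward, it stays on the surface in place of trophectoderm, giving a blastocyst that can implant but fails before term. Pairing blindly would therefore understate what these donors can do. Under fluorescence, I will roll each one until its GFP-positive endoderm faces the blastomeres and its epiblast faces away, then nudge the pair together in the lectin. Once they are in the culture drop, I will confirm that nothing has turned.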